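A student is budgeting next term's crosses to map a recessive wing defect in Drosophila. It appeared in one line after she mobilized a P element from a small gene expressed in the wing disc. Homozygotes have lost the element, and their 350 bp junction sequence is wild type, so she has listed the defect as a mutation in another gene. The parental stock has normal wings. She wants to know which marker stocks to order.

Sequence the original gene before ordering markers. The reasoning starts with excision, which breaks the chromosome. Repair can restore the junction, yet the recovered chromosome may carry a tiny indel 1–2 kb away, at an unknown frequency. A 350 bp read therefore cannot clear the gene, so cover its promoter, its whole transcript and at least 2 kb each side of the site. Gels cannot resolve such indels, so sequence every overlapping amplicon. Strains differ naturally, so compare against the parental chromosome. A confirmed new change gives her a candidate to test before mapping elsewhere.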